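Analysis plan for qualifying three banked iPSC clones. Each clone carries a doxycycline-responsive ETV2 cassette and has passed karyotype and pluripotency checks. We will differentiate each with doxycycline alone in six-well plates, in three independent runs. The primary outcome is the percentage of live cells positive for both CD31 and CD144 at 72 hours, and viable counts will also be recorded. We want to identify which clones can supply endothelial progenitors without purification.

The customary first choice, sparse seeding in Advanced DMEM/F12, could fail good clones by leaving about two thirds of their cells unconverted. Its insulin is partly responsible. We will therefore plate 1, 2 and 3 million cells per well, verify near confluence after 24 hours, rinse, and supply 1 µg/mL doxycycline in insulin-free, plain DMEM/F12, changed daily. We anticipate purity above 95%, although clones may differ. Recovering fewer cells than were seeded is normal and will not disqualify a clone. Low purity will first prompt a check of medium and starting confluence.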